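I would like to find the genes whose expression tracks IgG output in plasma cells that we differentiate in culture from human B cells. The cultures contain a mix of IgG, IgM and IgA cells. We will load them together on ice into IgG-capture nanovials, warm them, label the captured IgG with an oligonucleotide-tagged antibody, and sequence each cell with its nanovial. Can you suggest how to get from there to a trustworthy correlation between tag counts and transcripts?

Protect the tag counts at loading. Even on ice, nanovials holding IgM-positive cells from such cultures acquire false IgG signal, so you could pair transcriptomes with output those cells never produced. Before the cells meet the nanovials, add soluble, untagged anti-IgG to 25 µg/mL in the cell suspension, then load without washing. Rinse it out on a strainer before warming, when it could compete for real secretion, and capture for about 30 minutes at 37 °C. Background will fall without disappearing, so judge counts against the same sample's IgM or IgA cells, then correlate with expression.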